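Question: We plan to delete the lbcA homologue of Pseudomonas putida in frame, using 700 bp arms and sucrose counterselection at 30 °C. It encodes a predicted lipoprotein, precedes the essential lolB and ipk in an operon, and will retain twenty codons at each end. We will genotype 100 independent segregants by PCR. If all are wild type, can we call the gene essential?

Best answer: Sample size is the usual objection, but none in 100 would already put the mutant frequency below about 3%.

My concern is that the piece you are removing may have a second job. When one alteration disables two things, the intended one gets all the blame. In HIV antibody mapping, adding a sugar to close one binding site also blocks antibodies to a neighbouring site, inflating the first site's importance.

Your coding region might likewise contain a promoter, or stabilise the message, for lolB and ipk. Cells dying for want of those products would make lbcA look essential, despite an intact reading frame.

So you can't conclude that yet. In P. aeruginosa, lbcA resists in-frame deletion but can be replaced by the gentamicin cassette aacC1, only in the operon's direction. The cassette's promoter probably sustains the neighbours, though this is untested, and transfer to your species is an inference. Put aacC1 between your arms in that direction, with its promoter and no terminator, sparing lolB's ribosome-binding site and start codon. Counterselect with gentamicin present, confirm loss of both vector and target, and leave the cassette in any mutant you recover.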